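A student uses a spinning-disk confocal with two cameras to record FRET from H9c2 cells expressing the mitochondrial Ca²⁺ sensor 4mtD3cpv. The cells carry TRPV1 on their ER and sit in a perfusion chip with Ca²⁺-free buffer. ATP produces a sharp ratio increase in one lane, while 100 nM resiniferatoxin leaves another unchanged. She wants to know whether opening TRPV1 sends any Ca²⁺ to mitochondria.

**ATP releases a burst, whereas TRPV1 leaks slowly. Why does that matter?**

SERCA recaptures leaking Ca²⁺, so the matrix rise can be too small for 4mtD3cpv despite a good ATP response.

**What should she change?**

She should record (F − F₀)/F₀ with the more sensitive mito-R-GECO1, where F₀ is baseline fluorescence, and titrate resiniferatoxin up to 10 µM. Evidence is limited, so she should verify ER release and check matrix pH.

**When should she look?**

She should image the first several minutes, because by 30 minutes the rise can become a fall.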